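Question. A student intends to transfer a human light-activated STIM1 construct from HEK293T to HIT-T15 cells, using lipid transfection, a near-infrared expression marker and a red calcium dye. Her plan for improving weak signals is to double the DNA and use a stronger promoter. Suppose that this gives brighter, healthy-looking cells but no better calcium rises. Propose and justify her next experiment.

Model answer. Both adjustments increase the same member of a two-part system, while the other remains whatever the cell happens to make. Such adjustments help only while the added member is limiting. Beyond that point, output can stall or even drop.

Her construct supplies the switch, and HIT-T15 supplies the Orai channel. In this line, unlike the almost uniformly responsive HEK293T, strongly expressing cells respond less than weakly expressing ones. Interference with scarce channels and activity in the dark are possible, untested explanations. She has probably been optimizing in the wrong direction, and risks discarding a functional construct.

Her next experiment should have two arms: the construct alone at reduced DNA, and a modest dose of the construct with human Orai1 on the same transcript. Providing the matching channel lets many cells respond regardless of expression. In each arm she should record an unstimulated baseline, measure the fractional rise at about 100 seconds, and plot both against marker brightness, retaining faint and silent cells. She should adopt the Orai1 version if it restores the bright cells' responses, without demanding that they outperform the dim ones.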